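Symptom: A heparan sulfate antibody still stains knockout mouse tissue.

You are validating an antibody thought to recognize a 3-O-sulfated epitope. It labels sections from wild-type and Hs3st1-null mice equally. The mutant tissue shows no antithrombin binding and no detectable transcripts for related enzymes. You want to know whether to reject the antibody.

Likely cause: The epitope may still be there. Both of your checks can be negative while 3-O-sulfated motifs that antithrombin ignores remain plentiful. Limited cell culture evidence suggests that most of the total can persist, but your tissue needs its own measurement.

Action: Digest heparan sulfate from both genotypes with heparin lyases I and II. Quantify disaccharides and, crucially, 3-O-sulfated tetrasaccharides by LC-MS/MS against isotope-labeled standards. Exclude as required epitopes only the structures that disappear. Until then, keep the antibody and record that staining does not need Hs3st1-dependent, antithrombin-binding sites.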